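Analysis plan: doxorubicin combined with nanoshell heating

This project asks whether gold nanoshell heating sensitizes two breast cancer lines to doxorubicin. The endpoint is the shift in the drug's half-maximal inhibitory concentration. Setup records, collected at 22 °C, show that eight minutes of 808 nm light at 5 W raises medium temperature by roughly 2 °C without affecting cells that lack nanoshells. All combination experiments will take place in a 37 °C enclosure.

The working power will be established again before any drug comparison. A 37 °C start can lower the power that particle-free cells tolerate roughly three- to fivefold, so we presume that 5 W is harmful and that the limit may lie near 1–1.7 W. Injury from light alone could otherwise be credited to the nanoshells.

A thermal dose calculated for 39 °C will not count as evidence of safety. Bulk readings may understate the temperature of the cell layer, and the enclosure removes 15 °C of margin.

1. Both lines will receive 0, 0.5, 1, 1.5, 2 and 2.5 W without particles or drug. We will use the final enclosure, plate, volume and eight-minute exposure, recording starting temperature and irradiance (power divided by beam area).
2. Viability at 24 hours will be calculated from metabolic signal as 100 × (irradiated − blank)/(unirradiated − blank). Unirradiated wells will spend equal time in the enclosure.
3. Cell counts will accompany a death stain, since wells can lose cells without showing dead ones.
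4. The selected power will lie below the first decline in the more sensitive line and preserve at least 90% viability across three experiments. A nonsignificant difference alone will not qualify. If 0.5 W fails, the series will extend downward.
5. A nontoxic nanoshell concentration will be determined without irradiation. Cells will then be loaded and washed.
6. Untreated, laser-only, nanoshell-only and combined wells will be compared. Work will proceed if only the combination loses viability.
7. Doxorubicin curves will be fitted under all four conditions, each normalized to its own drug-free wells, and their half-maximal concentrations compared.

The anticipated reduction has a narrow evidence base and no established mechanism. It sets our search range, while steps 1–4 determine the actual setting. That setting will not imply safety in tissue.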